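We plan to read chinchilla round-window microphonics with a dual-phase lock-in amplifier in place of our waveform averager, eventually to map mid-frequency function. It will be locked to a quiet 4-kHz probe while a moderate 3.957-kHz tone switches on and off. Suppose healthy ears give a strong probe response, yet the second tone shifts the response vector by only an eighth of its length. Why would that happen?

Your electrode sums hair-cell currents as vectors, and the shift shows only what the second tone suppressed. An eighth, about 18 dB down, is normal at that spacing and need not mean weak hair cells. Currents at the probe's peak probably differ in phase and cancel, though distance from the electrode may contribute.

With that probe, a suppressor at 2.1 times its frequency gives about 10 dB more signal, but reports on the suppressor's own place. For your map, put the suppressor at each target frequency and lock to a probe at that frequency divided by 2.1.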